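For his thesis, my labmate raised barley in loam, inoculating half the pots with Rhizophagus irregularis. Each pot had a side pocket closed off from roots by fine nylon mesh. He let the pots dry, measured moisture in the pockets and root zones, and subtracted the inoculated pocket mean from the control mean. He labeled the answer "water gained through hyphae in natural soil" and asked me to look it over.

Such differences can arise when drying loam loses contact with nylon, stranding water unless hyphae bridge the break. Natural soil might deliver that water unaided. Evidence is sparse, so he should test his loam by evaporating saturated, fungus-free cores with and without mesh at mid-height, logging tensiometers above and below. Using a retention curve, he can match root-zone moisture to the upper readings and predict pocket moisture from the lower ones. Controls should fit the mesh prediction. His label is supported only for depletion beyond the prediction without mesh.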